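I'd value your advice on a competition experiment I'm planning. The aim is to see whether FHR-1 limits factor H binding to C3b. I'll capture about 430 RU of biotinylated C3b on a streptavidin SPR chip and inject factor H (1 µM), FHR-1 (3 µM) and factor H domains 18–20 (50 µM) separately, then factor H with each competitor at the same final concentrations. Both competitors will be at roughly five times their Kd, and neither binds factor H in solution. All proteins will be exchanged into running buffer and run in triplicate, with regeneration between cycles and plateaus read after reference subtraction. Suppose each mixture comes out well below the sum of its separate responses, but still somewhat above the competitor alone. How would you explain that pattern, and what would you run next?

It helps to put rough numbers on this, because SPR weights each occupant by its mass. Your 430 RU of C3b (about 176 kDa) could hold roughly 380 RU of factor H, 50 RU of domains 18–20, or 100–200 RU of FHR-1, depending on whether its dimers bridge two C3b molecules. Assuming a Kd near 1 µM, factor H alone would give about 190 RU, against 43 RU for the fragment and 80–160 RU for FHR-1.

The main risk is assuming that five times Kd saturates the shared site. With factor H competing at about its own Kd, fully exclusive binding still leaves it on one seventh of the C3b, with competitor on five sevenths. That gives roughly 90 RU for the fragment mixture, against a sum of 230, and 125–195 RU for the FHR-1 mixture, against 270–350. Simple competition therefore produces your whole pattern.

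A second concern is that factor H can also bind through domains 1–4, which these competitors should leave available. With a Kd of roughly 10 µM, that contact could contribute about 30 RU even with the C-terminal site fully blocked. This is similar to the 30–50 RU excess predicted above, so one competitor concentration cannot separate the two explanations.

I would read the shortfall as evidence that both proteins compete with factor H, most likely at its C-terminal site on C3b. The excess is residual factor H binding, probably from both incomplete competition and domains 1–4, but it doesn't itself demonstrate a second site. Next, titrate the competitors towards 50 times Kd where solubility permits, subtracting matched competitor-only injections and watching bulk shifts with the fragment. Exclusive binding predicts an excess falling towards zero, whereas an independent contact predicts a floor. Then test domains 1–4 with each competitor, expecting additive responses, and FHR-1 with domains 18–20, expecting competition.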